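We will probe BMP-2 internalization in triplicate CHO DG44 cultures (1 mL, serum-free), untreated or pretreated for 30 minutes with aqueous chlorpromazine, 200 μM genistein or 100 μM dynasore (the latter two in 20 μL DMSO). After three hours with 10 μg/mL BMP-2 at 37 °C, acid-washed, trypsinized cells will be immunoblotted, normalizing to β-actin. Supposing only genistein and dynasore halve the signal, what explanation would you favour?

If I imagine getting this wrong despite even actin bands, the unseen step is the solvent. Both effective drugs bring about 2% DMSO, while the untreated and chlorpromazine cultures get none. Could that halve uptake? DMSO can perturb membranes, but marked permeabilization generally needs considerably more, and CHO cells usually tolerate 2% for a few hours. I'd expect a modest shift, whereas these doses of genistein and dynasore can readily halve endocytosis. A culture given 20 μL DMSO alone would settle it.

I could also be misled by chlorpromazine doing nothing because its dose was inadequate. That would leave a clathrin contribution open, particularly as dynasore blocks that route too. Serum-free medium favours the drug's activity, though, and reduced transferrin uptake would confirm that it worked.

I'd favour real inhibition of dynamin-dependent, tyrosine-kinase-sensitive uptake that is largely independent of clathrin, most plausibly a caveolar or related lipid-raft route. Acid washing and trypsin make it reasonable to read the signal as internal BMP-2. I wouldn't name caveolae specifically without a caveolin-1 knockdown, since neither drug is that selective.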